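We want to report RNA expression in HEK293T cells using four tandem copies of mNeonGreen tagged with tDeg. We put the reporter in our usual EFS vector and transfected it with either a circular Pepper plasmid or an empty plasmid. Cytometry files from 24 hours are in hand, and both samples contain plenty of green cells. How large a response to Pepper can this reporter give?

Consider where the light comes from. Let B be the mean fluorescence without Pepper, from undegraded reporter plus autofluorescence, and let P be the extra fluorescence that Pepper protects. Then activation = (B + P)/B = 1 + P/B.

With very little synthesis, autofluorescence dominates B and P is small. More synthesis raises P while degradation keeps B low. Once synthesis outpaces degradation, B climbs and activation falls toward one. Good contrast therefore occupies a window of expression.

Although EFS is weaker than full CMV, it can overshoot that window in transient HEK293T work. Expect bright controls and roughly twofold activation, against roughly tenfold with UbC and sixfold with the weaker miniCMV. Your current files may thus understate what the reporter can do.

Reclone under UbC and miniCMV. Measure each with and without Pepper at 24 hours, keeping Pepper expression comparable. Divide the means, state whether you subtracted autofluorescence, and choose the highest ratio with a nearly dark control and usable signal. Overload is an inferred explanation and these ratios rest on limited evidence, so let your own comparison decide.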